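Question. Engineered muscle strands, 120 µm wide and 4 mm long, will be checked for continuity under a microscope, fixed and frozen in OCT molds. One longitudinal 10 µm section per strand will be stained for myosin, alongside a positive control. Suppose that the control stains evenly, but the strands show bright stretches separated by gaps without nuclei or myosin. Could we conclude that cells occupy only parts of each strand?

Model answer. Antibody failure is unlikely, given the control and the bright stretches.

However, absence is being judged from one plane through a filament. A filament fixed in a solid can curve out of that plane and back, regardless of how accurately the solid is aligned, so something continuous looks broken. A bow of roughly 120 µm takes even a centrally cut strand well out of the section. The gaps could contain no strand at all, and well-populated constructs would be wrongly rejected.

The conclusion must wait until the strand itself lies in the cutting plane. Face a plain OCT bed on the chuck, lock the head and mark the rotation. Recover a cold strand, remove its old OCT, soften it just enough to lie flat on the bed, and freeze it under chilled OCT. Retract, reseat at the mark, equilibrate and cut serially, rehearsing first because these constructs may be fragile. Gaps due to bowing should disappear, whereas truly empty stretches should persist through the full depth.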